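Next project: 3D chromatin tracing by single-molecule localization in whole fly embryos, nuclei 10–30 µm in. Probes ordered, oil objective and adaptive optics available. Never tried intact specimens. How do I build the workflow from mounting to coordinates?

I'd use sequential DNA-FISH, establishing two loci in shallow nuclei first. Dechorionate, fix in 4% formaldehyde, devitellinize and treat with RNase. Denature near 80 °C in 50% formamide and hybridize overnight at 37 °C, following a published embryo Hi-M protocol.

Attach embryos firmly to a polylysine-coated #1.5H coverslip in a flow chamber. Include a fiducial probe visible in every round, since embryos deform.

Correct aberrations on that signal, mainly spherical, then freeze the mirror across rounds. Calibrate z at depth and acquire 200 to 250 nm steps. If you encode z with astigmatism, increase it with depth, since residual spherical aberration makes spots rounder. Choose amplitudes by simulating the PSF to match your coverslip calibration curve.

Fit in 3D, register each nucleus locally, and link locus centroids, discarding ambiguous homologues. Reimage the first locus last, aiming for agreement within 50 nm.

Use blinking only if you need each locus's shape. If deep nuclei fail, try a silicone objective or cryosections.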